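How much can be lost before an assay notices? Cells with too little of the receptor US28 to show on a protein blot can still signal strongly. A trace probably comes close to saturating the pathway, so output understates the loss.

Similarly, defective viral genomes reduce the reporter genome packaged into virus-like particles, yet recipient cells given extra replication proteins can glow almost normally. Here the probable explanation is relief of competition. The mechanisms may differ, but both assays return a healthy signal from a diminished supply.

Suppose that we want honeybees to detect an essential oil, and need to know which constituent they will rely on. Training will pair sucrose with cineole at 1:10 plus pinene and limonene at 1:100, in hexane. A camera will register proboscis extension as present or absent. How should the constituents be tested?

This detector may also give full output on slender support. Memory stands where receptor or reporter genome stood, and concentrated odour supplies the boost. Bees could appear to know all three constituents equally, then miss faint samples lacking the one they learnt best.

Because training concentrations can disguise unequal learning, test each constituent at 1:1000 before 1:100 and 1:10. That tenfold step below the weakest training level comes from limited experience with bees, so pilot it on this apparatus. Establish with other bees that each constituent can be learnt and discriminated at 1:1000. Then, using at least 30 trained bees, look for the constituent that sustains blend-like responding at that dilution.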